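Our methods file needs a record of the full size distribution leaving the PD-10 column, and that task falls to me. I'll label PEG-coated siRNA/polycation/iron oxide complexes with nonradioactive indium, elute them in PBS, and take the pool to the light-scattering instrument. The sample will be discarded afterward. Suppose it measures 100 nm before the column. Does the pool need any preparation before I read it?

What matters is that the record must cover everything leaving the column. These complexes emerge with a second, micron-scale population, and for an injection I would remove it at 0.22 µm and base the dose on the filtrate's measured concentration. No animal will receive this sample, though, and filtering would erase part of the distribution I was asked to document. I'll identify the plot as intensity-weighted, since large particles scatter out of proportion to their mass. I'll size the pool just as collected and report every peak.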